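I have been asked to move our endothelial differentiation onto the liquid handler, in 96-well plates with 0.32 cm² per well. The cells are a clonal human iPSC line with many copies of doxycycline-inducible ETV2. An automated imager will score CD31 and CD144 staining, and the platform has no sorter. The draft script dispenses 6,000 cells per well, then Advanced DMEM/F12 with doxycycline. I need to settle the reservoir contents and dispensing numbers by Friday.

The induction reservoir matters most, because whatever fails to convert stays in my wells. I had assumed ETV2 would work in anything without pluripotency factors, but a medium built on Advanced DMEM/F12 can leave most cells unconverted. It contains insulin, which lowers purity. That cannot be the whole explanation, as mTeSR also has insulin and tends to do much better. Plain DMEM/F12 is my best starting point.

The dispensing number must change with it. Six thousand cells is under 20,000 per cm², which leaves space for growth that will not happen in unsupplemented medium.

My revised script will run as follows.

1. I will dispense single cells onto Matrigel in mTeSR with ROCK inhibitor at 32,000, 64,000 and 96,000 per well, covering 100,000–300,000 per cm². Wells should be almost full the next morning.
2. I will exchange into plain DMEM/F12 with 1 µg/mL doxycycline for three days. The robot leaves residual liquid, so I will include a gentle rinse. Falling counts should not trigger a rescue feed.
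3. On day 3, I will image for even cobblestones and flag colony-like clumps as incomplete conversion. Spare wells will go to flow cytometry and counting, so I can choose a density on both purity and yield per input cell.
4. I will replate about 9,600 cells per collagen IV well in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is acceptable now, and I can provisionally budget for roughly fourfold yield by day 5.
5. I will verify acetylated LDL uptake, cord formation and the ICAM1 response to TNF-α.

The supporting evidence is narrow and labs do not all agree, so my first plate will also carry the draft medium at matched densities. If wells convert poorly, I will inspect the reservoir and cell counts before suspecting silencing.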